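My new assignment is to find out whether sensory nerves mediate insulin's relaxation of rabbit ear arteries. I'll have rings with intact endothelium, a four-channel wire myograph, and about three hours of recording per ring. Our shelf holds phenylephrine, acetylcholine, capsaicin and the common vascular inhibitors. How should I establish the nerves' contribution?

The tempting design is to desensitize with capsaicin and subtract, which entrusts the whole answer to one agent's selectivity. Such agents can reach other processes that set the same readout. An inhibitor of bacterial sulfide production, for instance, can raise the gas output, probably by also inhibiting enzymes that consume it.

So what else sets relaxation? Endothelial nitric oxide (NO) does, and insulin can stimulate it. Since NO works in the same direction as the nerves, losing it would make them seem more important than they are.

I couldn't have deduced the link, but it is established in rat mesentery. CGRP released by capsaicin nearly abolishes stimulated NO within an hour, and compensating prostanoids leave acetylcholine relaxation normal. I can't assume that rabbit arteries do the same, or that plain acetylcholine would tell me.

I'll contract companion rings with 70 mM KCl in 10 µM indomethacin, and compare acetylcholine relaxation after capsaicin and vehicle at the time planned for insulin. A deficit despite a normal NO donor response would implicate the endothelium. I'll also test insulin with the antagonist CGRP(8–37), starting at 300 nM, in rings never exposed to capsaicin, and seek agreement before calling the response neural.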